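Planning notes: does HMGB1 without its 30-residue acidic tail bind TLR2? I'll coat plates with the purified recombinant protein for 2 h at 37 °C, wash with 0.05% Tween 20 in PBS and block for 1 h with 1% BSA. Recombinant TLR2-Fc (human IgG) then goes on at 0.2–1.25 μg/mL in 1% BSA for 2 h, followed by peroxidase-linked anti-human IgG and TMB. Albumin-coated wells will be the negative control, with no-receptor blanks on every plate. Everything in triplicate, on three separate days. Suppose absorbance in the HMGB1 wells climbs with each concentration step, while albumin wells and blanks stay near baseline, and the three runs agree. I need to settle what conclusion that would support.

Let's follow a tailless HMGB1 molecule through the plate. It arrives with two folded, positively charged boxes and no acidic tail to cover them. During two hours at 37 °C it settles onto plastic. Some molecules land face down or partly unfold, while others keep their binding surfaces exposed. Tween removes the loose ones, and albumin fills the gaps. Could unfolding create a false site? It could, but adsorption more commonly costs activity, and these are mild, ordinary coating conditions. It mainly limits our claim to immobilized protein.

Next our molecule spends two hours surrounded by roughly 150 μM albumin and only about 1–6 nM receptor fusion. Albumin is negatively charged and in at least a 20,000-fold excess, so it should compete well for indiscriminately sticky patches. Whatever receptor binds must then stay through washing and the antibody incubation.

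Could our molecule be holding the Fc portion instead? Albumin wells don't test that. However, Fc would have to bind tightly enough to be captured at low nanomolar concentrations and survive those washes. It is not strongly acidic, so it is not an obvious partner for the basic boxes, and weak incidental contact is unlikely to give the whole curve. The flat no-receptor wells also show that the detection antibody, itself an immunoglobulin, isn't simply sticking to the coat. An equimolar, unrelated human Fc fusion would be a cheap confirmation, and we would expect it to stay near baseline.

We can take the result as support for reproducible, concentration-dependent binding of immobilized tailless HMGB1 to the TLR2 ectodomain in vitro, meaning that the tail is not required in this format. It would not give us an affinity, demonstrate signalling or tell us whether full-length HMGB1 binds more or less strongly.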